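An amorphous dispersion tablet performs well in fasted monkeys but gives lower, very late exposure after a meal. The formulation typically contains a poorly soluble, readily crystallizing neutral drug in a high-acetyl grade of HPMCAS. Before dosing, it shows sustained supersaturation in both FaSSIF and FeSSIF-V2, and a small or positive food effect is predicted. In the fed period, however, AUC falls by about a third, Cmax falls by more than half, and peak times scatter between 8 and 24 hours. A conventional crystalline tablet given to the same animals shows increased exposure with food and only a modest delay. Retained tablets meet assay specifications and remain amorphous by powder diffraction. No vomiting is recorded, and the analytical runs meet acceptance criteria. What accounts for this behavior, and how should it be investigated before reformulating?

Most likely, HPMCAS-H hydrates without dissolving and the drug crystallizes inside it. Fed cynomolgus intestinal pH is about 5 to 6, and this grade can release at FeSSIF-V2's 5.8 yet barely dissolve at 5.0 to 5.5. Gastric retention, also untested, adds crystallization time and scatters the peaks, while the crystalline tablet disperses and benefits from bile. The pH explanation needs confirming.

1. Test both tablets in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0 (five hours, 75 rpm, at least twice crystalline solubility). If only the dispersion loses performance at low pH, that supports it.
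2. Hold tablets in fed gastric medium (pH 3 to 5, 37 °C) for 1, 4 and 8 hours, then transfer to FeSSIF-V2 alongside unsoaked controls.
3. Check disintegration, and examine solids from both tests by diffraction and polarized microscopy.
4. Compare intact and predispersed tablets in fed monkeys to isolate retention, sampling to 48 hours.

Crystallization calls for lower loading, persistent lumps for better disintegration, and poor low-pH release for the M or L grade.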